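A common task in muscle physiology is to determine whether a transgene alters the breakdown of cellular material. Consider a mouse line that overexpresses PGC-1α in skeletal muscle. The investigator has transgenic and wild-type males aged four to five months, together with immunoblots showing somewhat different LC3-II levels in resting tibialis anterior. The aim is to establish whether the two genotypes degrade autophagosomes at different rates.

Resting levels cannot settle this question, because LC3-II rises with either increased synthesis or reduced degradation. Flux is instead estimated from accumulation under colchicine. The drug usually produces accumulation in fed mice, but the response is not seen in every laboratory and must be verified locally.

**Validate the response.** Fed wild types receive 0.4 mg/kg colchicine or vehicle by intraperitoneal injection at 0 and 24 hours, and the tibialis anterior is removed at 48 hours. A distinct rise in LC3-II is the positive control on which all later interpretation depends. The pilot variance determines sample size, with groups of five suited only to large differences.

**Choose the groups.** Each genotype is divided into fed vehicle and fed colchicine arms. After a successful pilot, these suffice for basal flux. Parallel arms fasted during treatment are added when the pilot fails or induced flux is of interest. Dose escalation is no substitute, since 0.6 mg/kg can prove fatal.

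**Limit any fast.** Food withdrawal requires explicit authorization. Over 48 hours, weight loss can approach 20% and humane endpoints may be reached, particularly in weaker animals. Water remains available, and a closely supervised pilot identifies the shortest period that permits accumulation.

**Measure and compare.** Lysates from both genotypes are blotted together at approximately 100 µg per lane, and LC3-II is expressed relative to a loading control. Subtracting the vehicle mean from the colchicine mean gives flux for each genotype and diet. The genotype-by-colchicine interaction is then tested within each diet.

**Interpret and corroborate.** Where fed wild types fail to accumulate LC3-II, basal flux is reported as unresolved. Myotubes exposed to 200 nM bafilomycin A1 for 3.5 hours offer another route to it. Differences in fasted animals apply only to induced flux. Vesicle counts by electron microscopy provide independent support, and LC3 mRNA reveals altered transcription. Because p62 can increase during fasting, it should not serve as the only evidence.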